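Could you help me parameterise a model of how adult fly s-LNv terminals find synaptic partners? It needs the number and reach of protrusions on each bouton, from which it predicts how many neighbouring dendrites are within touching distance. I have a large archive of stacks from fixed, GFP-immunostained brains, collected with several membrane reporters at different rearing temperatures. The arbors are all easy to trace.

The natural first move is to trace the archive, but that would underestimate potential contacts. Fixation strips s-LNv boutons of their many thin filopodia while leaving convincing arbors.

Measure number and reach in unfixed brains instead. Dissect them singly, immobilise them in saline and image native fluorescence at low power, aiming to finish within about 15 minutes. Use one circadian window, one reporter dosage and one temperature, since membrane reporters and temperature may themselves reshape terminals. Fit the protrusion parameters to these data, brain by brain, and reserve the archive for gross branch geometry.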